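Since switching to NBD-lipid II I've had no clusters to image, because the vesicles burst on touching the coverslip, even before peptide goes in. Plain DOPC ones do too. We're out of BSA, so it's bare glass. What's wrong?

The bare glass is almost certainly the problem. Vesicles stick to clean glass, flatten until the membrane tears, and spread into bilayer patches. BSA normally prevents that, and since plain DOPC bursts too, there's no reason to blame the NBD-lipid II.

The easiest substitute is casein, ideally beta-casein, at 1 to 2 mg/mL in your buffer. Cover the glass for 15 to 30 minutes, rinse three times with imaging buffer, and keep it wet. In a pinch, 1% skimmed milk powder from the Western blot shelf will do if you spin and filter it first, though the background may be higher. If anyone has PLL-g-PEG, 0.1 to 0.5 mg/mL for 30 minutes on plasma-cleaned glass is better still, especially with cationic peptides, which can stick to casein. Avoid plain polylysine, which promotes rupture.

If you have none of those, coat the glass with your own DOPC. Sonicate it at about 0.5 mg/mL in buffer containing 150 mM NaCl until nearly clear, leave it on freshly cleaned glass for 30 minutes, and rinse well without exposing the surface to air. The resulting bilayer gives your vesicles something harmless to land on.

Test with plain DOPC vesicles in one coated and one bare well before spending more lipid II. They should stay round on the coated glass for at least 20 minutes. If they still burst, check the osmolarity, because a weaker outside solution leaves them swollen and fragile. Match it to the inside or go about 5% higher, remembering that 100 mM NaCl counts for roughly 200 mM sugar. Also transfer them with a cut tip and make sure the chamber has no detergent residue.

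Once they survive, they'll drift more easily, so let sucrose-filled vesicles settle for ten minutes in a glucose-based buffer and add the peptide slowly at the edge. Keep the 488 low and take single frames, since NBD can bleach before clusters appear.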